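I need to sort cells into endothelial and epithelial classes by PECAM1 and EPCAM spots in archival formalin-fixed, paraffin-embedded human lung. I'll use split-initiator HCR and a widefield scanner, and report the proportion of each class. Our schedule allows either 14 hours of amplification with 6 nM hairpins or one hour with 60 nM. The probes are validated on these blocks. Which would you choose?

The age of the blocks would normally worry me, but your probes are known to work on them. Both options restrain an amplifier, one by dose and the other by time. Restraint matters because a plentiful amplifier left for hours can generate false signal, probably when the excess sticks or starts itself. Limiting time, though, also limits the growth of true signal.

For you, 60 nM hairpins overnight would risk extra positive calls, while stopping at one hour could leave real spots lost in the lung's autofluorescence and cells unclassified. The short protocol is worth testing for absolute molecule counts, but you only need identities.

I'd therefore lower the concentration and keep the long incubation. Overnight amplification at 6 nM per hairpin gives spots countable enough to classify cells in human lung, reportedly with less nonspecific signal than the same time at 60 nM. That advantage is unquantified, so regard it as a starting point. Try 6, 20 and 60 nM for 14 hours on adjacent sections, pairing each with a no-probe slide, and use the most dilute mix that still picks out vessel linings and airway epithelium.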